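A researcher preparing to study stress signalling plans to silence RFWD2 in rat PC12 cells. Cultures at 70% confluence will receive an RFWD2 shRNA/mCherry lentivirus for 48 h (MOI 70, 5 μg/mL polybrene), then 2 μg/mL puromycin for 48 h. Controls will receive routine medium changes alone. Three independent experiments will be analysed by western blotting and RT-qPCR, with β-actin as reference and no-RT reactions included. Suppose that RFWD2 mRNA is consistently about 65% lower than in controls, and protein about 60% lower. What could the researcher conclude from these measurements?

I'll start with what the measurements show. Transcript and protein fall by similar amounts across three experiments, which is what I would expect from a working hairpin after about four days. Clean no-RT reactions would exclude a meaningful contribution from genomic DNA.

I do notice that the controls saw no virus, polybrene or puromycin, so could the delivery procedure itself have lowered RFWD2? An MOI of 70 followed by selection can stress cells, and RFWD2, also called COP1, is regulated by stress. This comparison cannot formally separate those effects from silencing. But to overturn the reading, delivery would have to cut this particular transcript nearly threefold relative to actin, every time. The familiar stress regulation of COP1 works mainly through protein localisation and turnover, which would not explain the mRNA loss. I can imagine a modest nonspecific contribution, but a hairpin directed at that very transcript is a much likelier cause of most of the drop.

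Could the reference be moving instead? Actin can change when PC12 cells alter their shape or differentiate, but it would have to rise roughly 2.5- to 3-fold in both RNA and protein to create these results. No differentiating stimulus is being applied, and a shift that large should show in the raw Ct values and equally loaded lanes, so I would set that aside.

I would conclude that the transduced, selected cultures have a reproducible partial knockdown, retaining about 35% of control RFWD2 mRNA and 40% of the protein, most likely through the intended shRNA action. These are population averages, and they do not yet show a functional consequence. For the later stress signalling experiments, I would add a non-targeting shRNA virus at the same MOI with the same selection, because those pathways could respond directly to infection and puromycin.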